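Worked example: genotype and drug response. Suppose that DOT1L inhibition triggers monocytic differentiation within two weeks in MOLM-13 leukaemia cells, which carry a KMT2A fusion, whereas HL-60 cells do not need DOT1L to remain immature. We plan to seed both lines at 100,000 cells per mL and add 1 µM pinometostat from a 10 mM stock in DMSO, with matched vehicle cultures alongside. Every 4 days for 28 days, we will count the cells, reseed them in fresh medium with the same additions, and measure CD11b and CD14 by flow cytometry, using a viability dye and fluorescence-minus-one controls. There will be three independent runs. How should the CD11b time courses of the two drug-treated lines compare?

The difference between these lines that I would check first is their response to the solvent. DMSO drives HL-60 towards granulocytes and raises CD11b, so its effect need not cancel between lines, and a large vehicle response could even mask a drug effect within one. However, that takes roughly 1 to 1.5% DMSO. Your 10,000-fold dilution gives 0.01%, about a hundred times less, and replacing the medium prevents accumulation. Even over 28 days, appreciable differentiation is unlikely, and the vehicle cultures would reveal any drift.

The cultures will also diverge in growth and survival. Treated MOLM-13 should slow down and eventually lose viability, while the others become denser between splits. Reseeding every four days limits crowding, and the viability dye excludes dead cells that bind antibody nonspecifically. Differentiating cells can become more autofluorescent, so use fluorescence-minus-one controls from the matching line and treatment. These effects could shift the percentages somewhat, but are unlikely to create or erase a clear induction. The latest MOLM-13 samples may simply contain few live cells.

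You should therefore see the curves separate. MOLM-13 CD11b should change little at first, because existing H3K79 methylation is lost gradually as cells divide, then rise over roughly days 8 to 14, with CD14 probably following. It should remain elevated among surviving cells, although late points may be noisy. Treated HL-60 should stay near its own vehicle baseline throughout the 28 days. Plot each line against its vehicle, since their starting CD11b levels may differ.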